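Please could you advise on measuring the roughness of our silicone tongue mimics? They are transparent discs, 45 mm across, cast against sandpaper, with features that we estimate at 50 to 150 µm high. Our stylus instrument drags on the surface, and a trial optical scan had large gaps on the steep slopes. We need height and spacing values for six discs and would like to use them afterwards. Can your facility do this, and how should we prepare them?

This should be measurable using opaque replicas, which spare your discs, though the facility's instrument and availability would need confirming.

1. Wash the discs with mild detergent, rinse, air dry and pack them face up.
2. Make negatives in opaque dental impression silicone. Test an offcut with a thin release coat first, because silicones can bond together.
3. Request confocal or focus variation scans at about 20×, stitching three areas of roughly 4 × 4 mm per disc.
4. Invert the heights, then report Sa, Sq, peak spacing and the percentage of missing points, using identical filtering throughout.

Include the sandpaper and its grit number as a cross-check. If steep slopes still drop out, try 50× or micro-CT. Gold coating improves the signal but alters the surface, so reserve it for replicas.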